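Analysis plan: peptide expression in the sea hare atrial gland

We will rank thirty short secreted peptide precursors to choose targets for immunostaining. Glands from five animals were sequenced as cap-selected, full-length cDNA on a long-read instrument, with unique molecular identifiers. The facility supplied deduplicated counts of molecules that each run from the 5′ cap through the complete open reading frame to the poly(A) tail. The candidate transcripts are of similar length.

These counts arise by copying individual mRNAs, tagging the copies and reading each from end to end without fragmentation. After deduplication, one count represents one captured molecule.

In fragmented short-read libraries, a peptide gene can gather most of its reads in a long 3′ untranslated region and few over its coding sequence. Its whole-transcript TPM then exaggerates the RNA able to encode the peptide, and coding-sequence depth is the better basis for ranking. Here, every counted molecule contains the complete open reading frame. Untranslated sequence cannot contribute counts by itself, so ordinary gene-level counting is appropriate.

We will sum molecules by gene, grouping any paralogues that cannot be told apart. Each count will be divided by the sample's total and multiplied by one million. We will not divide by length, because a longer molecule still yields one count. Precursors will be ranked by their mean across the five animals, with the spread reported alongside.

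The highest-ranked precursors will go forward to staining. We will describe the results as RNA abundance, since translation, processing and stability also affect peptide levels.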